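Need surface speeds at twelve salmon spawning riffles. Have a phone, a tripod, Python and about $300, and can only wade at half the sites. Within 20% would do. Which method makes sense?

I'd use timed floats at all twelve sites. They usually get within 20%, work from the bank and cost almost nothing. Oranges are ideal because they ride low and catch little wind, but use short sticks where it's too shallow or you can't retrieve them.

Mark a reach of 5 to 10 m, aiming for at least five seconds of travel within the riffle. At each end, line up two stakes on your bank to give a sightline square to the flow. Toss floats in a few metres upstream and time them between the lines, ideally with a helper signalling the start. Do five runs each in the near, middle and far lanes, repeating any that snag, and divide distance by time. Spend the money on a tape, stakes and a long-handled net.

Video velocimetry with pyorc is better if you need a speed map or floats keep grounding. Film 30 seconds from a high tripod position, with visible foam and four measured reference points at water level. Placing those is the hard part at unwadeable sites.

Visit all sites at similar discharge, and stay off the redds, since eggs remain in the gravel for months after spawning.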